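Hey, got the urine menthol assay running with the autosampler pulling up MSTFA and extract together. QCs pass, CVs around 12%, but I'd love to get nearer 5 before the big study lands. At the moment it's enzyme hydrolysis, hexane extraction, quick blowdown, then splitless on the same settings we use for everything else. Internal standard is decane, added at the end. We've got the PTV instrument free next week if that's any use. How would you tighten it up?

I'd change the internal standard first, since decane tracks neither extraction losses nor silylation. Add menthol-d4 to the urine before hydrolysis, or a secondary alcohol such as borneol if it's absent from your samples.

Then, in order:

- Drop the blowdown, because menthol is volatile. Extract into less hexane and dry over sodium sulfate.
- Look for free menthol, which signals incomplete conversion. A hot inlet can drive off MSTFA before it reacts, so try the PTV with deactivated wool, starting around 60 °C and ramping at 2 °C/s to 250 °C, splitless for 2 minutes. Cool starts don't always help, so check raw peak areas against a vial-derivatized standard.
- Check hydrolysis with a menthol glucuronide QC.

Compare six injections of one pooled extract with six separate preparations to locate the scatter. If injection dominates and the PTV doesn't help, derivatize in the vial at 60 °C for 30 minutes. Revalidate before the study.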